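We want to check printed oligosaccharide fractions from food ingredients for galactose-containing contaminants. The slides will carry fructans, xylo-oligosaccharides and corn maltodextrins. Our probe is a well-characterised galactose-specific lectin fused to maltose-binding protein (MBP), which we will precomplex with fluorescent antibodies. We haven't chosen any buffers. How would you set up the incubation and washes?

Your probe's tag can recognise some of the samples, so it needs a competitor, and one strong enough to beat the printed material. A weaker ligand may saturate the tag in a tube yet fail on a spot, where multiple contacts probably stabilise binding.

Here MBP would make clean maltodextrins appear contaminated. Maltose is the natural choice of blocker, but even 10 mM can leave MBP on maltotriose and longer chains.

Use maltotriose, which binds roughly sixfold more tightly. Preincubate the probe for 15 minutes in PBS, pH 7.4, with 0.1% BSA and 10 mM maltotriose, and apply that mixture. Wash twice with 0.01% Tween-20 in PBS and once without detergent, always including 1 mM maltotriose. Call a fraction contaminated only if all its spots are positive and matched, blocked MBP alone leaves them blank.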